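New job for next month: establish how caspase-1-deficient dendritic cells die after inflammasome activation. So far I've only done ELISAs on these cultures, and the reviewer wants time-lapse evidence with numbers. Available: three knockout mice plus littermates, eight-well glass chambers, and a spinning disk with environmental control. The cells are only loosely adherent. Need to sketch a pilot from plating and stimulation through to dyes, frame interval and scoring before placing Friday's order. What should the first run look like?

I'd use one knockout and one littermate for the pilot, saving the rest for replication. Expect rapid pyroptosis in wild type and slower ASC/caspase-8 apoptosis in the knockout, so design around whether caspase activity precedes membrane rupture.

1. Coat the chambers with 50 µg/mL poly-D-lysine, rinse, and plate about 60,000 cells per well in 250 µL of phenol red-free complete medium. Let them settle for at least two hours.
2. Give each genotype four wells: LPS alone, LPS plus nigericin, the same with 20 µM Q-VD-OPh added 30 minutes beforehand, and 1 µM staurosporine as an apoptosis reference. In a second chamber, run LPS plus ATP with and without 10 µM MCC950 to check NLRP3 dependence. Nigericin can make apoptotic macrophages look swollen, probably osmotically. This varies between labs and may not apply to your cells, so compare triggers before choosing.
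3. Prime with 100 ng/mL LPS for three hours. For the last 30 minutes, equilibrate on the stage at 37°C and 5% CO2 with 2 µM CellEvent Caspase-3/7 Green and 0.5 µg/mL PI. Far-red annexin V is optional, since it labels lysed cells too. Skip live Hoechst to limit phototoxicity.
4. Take baseline frames, then gently add 50 µL of warm 6x stimulus for 10 µM nigericin or 5 mM ATP final. Avoid washes, which lose loose cells.
5. Image four fields per well at 20x every five minutes for eight hours, with brightfield, focus lock, low laser power and three z-planes.
6. Follow at least 100 cells per well from the first frame, blinded. Score shrinkage, blebbing and CellEvent before PI as apoptosis, and ballooning with abrupt PI entry as primary lysis, even if CellEvent appears with it. Ignore transient ATP blebbing. Record ambiguous and lost cells separately.

Plot cumulative percentages for each fate and the delay between CellEvent and PI, with mice as your replicates. Apoptotic cells eventually admit PI too, and pyroptotic cells can turn CellEvent positive, which is why order matters.

If cells drift, try fibronectin. If more than about 10% die with LPS alone, compare unimaged fields to check for light damage. Order the coating, dyes, ATP, MCC950, Q-VD-OPh and staurosporine, plus cleaved caspase-8 and caspase-3 antibodies for confirmation. If these are marrow-derived cultures, freeze spare marrow so that repeating the pilot costs no mice.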